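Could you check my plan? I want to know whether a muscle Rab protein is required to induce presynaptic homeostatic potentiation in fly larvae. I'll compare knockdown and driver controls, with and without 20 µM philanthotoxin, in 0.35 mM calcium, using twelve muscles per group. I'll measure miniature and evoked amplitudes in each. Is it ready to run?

Most people would worry about inactive toxin, but your miniature amplitudes will reveal that.

My concern is drawing a general requirement from one concentration. Losing a gene can shift where a response works without abolishing it. Indole protects Pseudomonas against an antibiotic, for example, and some mutants look unprotected until you change the indole dose.

Your equivalent is calcium. If the knockdown needs more to express potentiation, you would wrongly conclude that it never induced any.

Total failure in low calcium can give way to compensation at physiological levels, even with a muscle-only knockdown and a normal baseline. So repeat any failure at 1.5 mM, with all four groups, voltage clamp and unchanged magnesium. If it recovers, apply toxin at 0.3 mM, switch to 1.5 mM and record straight away. Full compensation would argue against an induction defect.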